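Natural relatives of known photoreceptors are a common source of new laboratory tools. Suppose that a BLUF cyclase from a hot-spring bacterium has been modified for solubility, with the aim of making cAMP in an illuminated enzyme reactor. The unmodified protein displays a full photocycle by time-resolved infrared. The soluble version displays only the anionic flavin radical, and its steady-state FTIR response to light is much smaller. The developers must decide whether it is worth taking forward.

The decision should rest on a rate measured under continuous illumination. Rejecting the protein because two spectra agree risks discarding a catalyst with almost unchanged efficiency, since the two methods can fail for separate reasons.

Time-resolved infrared registers what a single excitation achieves. In a reactor, occupancy of the signaling state reflects a balance between repeated activation and slow recovery, approximated by f = ΦσI/(ΦσI + 1/τ). Here Φ is the quantum yield, σ the absorption cross-section, I the photon flux and τ the signaling-state lifetime. When τ runs to seconds, f can be appreciable although Φ is below detection.

Difference FTIR registers only the change between darkness and light. A sample that is partly active beforehand has less left to change, and can resemble one that never activates.

The evaluation has five stages.

1. Compare visible spectra taken in darkness and during prolonged illumination. BLUF flavins typically shift about 10 to 15 nm to the red, and a fraction of that suggests some signaling state is accumulating.
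2. Regardless of the shift, assay both proteins at the reactor's light intensity. Link pyrophosphate formation to NADH consumption, read at 340 nm, with the coupling enzymes in excess.
3. Measure each protein's rate in darkness. Use absolute values, because a poor light-to-dark ratio can reflect high basal activity as well as weak activation.
4. Titrate ATP and fit initial rates to v = kcat[E][S]/(KM + [S]). State kcat and KM as well as kcat/KM. A reactor saturated with substrate depends on kcat, which may be reduced even when the ratio is preserved.
5. Validate the assay by stopping illuminated reactions and adding the detection reagents afterward.

Documented cases of such hidden activity are scarce, and the contributions of low yield and dark activation have not been quantified. Until the assay is done, the soluble enzyme should be described as untested.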